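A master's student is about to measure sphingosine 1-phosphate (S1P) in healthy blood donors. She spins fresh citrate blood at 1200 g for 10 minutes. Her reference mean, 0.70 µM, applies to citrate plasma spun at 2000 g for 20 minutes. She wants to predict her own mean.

**Must her gentler spin give more S1P?**

No. It can remove the large platelet contribution, while the reference spin may add a little, possibly from packed erythrocytes.

**What must she establish before predicting?**

She needs platelet counts for both preparations, since identical settings clear platelets differently between labs, for unknown reasons. Only confirmed removal justifies guessing 0.9 × 0.70 = 0.63 µM.

**How should she test that guess?**

Findings vary across laboratories, so she should process each donor's blood both ways and multiply 0.70 by exp(mean(ln(hers/reference))).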